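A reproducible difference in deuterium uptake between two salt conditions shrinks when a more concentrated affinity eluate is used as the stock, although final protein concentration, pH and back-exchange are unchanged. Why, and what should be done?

The likeliest cause is eluate carryover. A more concentrated stock contributes less eluate, so the original difference may depend partly on imidazole, salt or glycerol. Equal carryover need not cancel: depending on the protein, imidazole may raise uptake in only one salt. Alternatively, a fraction richer in eluent could mask the salt effect.

1. Calculate the final composition of each labeling mixture, including the stock's contribution, and check conductivity on mock mixtures.
2. Exchange both stocks into the same imidazole-free buffer and repeat with identical volumes. Agreement implicates carryover, which you can confirm by adding back elution buffer, then imidazole alone, at the carryover concentration and matched pH. Test both salts, since checking only one can miss the effect.
3. If they still disagree, suspect oligomers or aggregates that form in the concentrated stock and persist after dilution. Check by size exclusion or mass photometry, remove aggregates and allow longer equilibration before labeling.

Trust the part of the salt effect that survives buffer exchange, using an unstructured peptide to check for changes in intrinsic exchange.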